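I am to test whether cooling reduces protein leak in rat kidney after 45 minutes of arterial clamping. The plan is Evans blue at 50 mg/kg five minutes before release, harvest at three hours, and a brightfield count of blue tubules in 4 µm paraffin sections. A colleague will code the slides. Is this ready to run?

Scoring bias would be the usual objection, but the coding covers that. My concern is that we would trust a colour known from whole organs in a sliver of processed tissue. A thin layer absorbs little light, and solvents can remove a label, so an empty-looking field may be full of what the label was meant to follow.

Neither explanation has been tested here, but the limited evidence is that leaked dye can be invisible in sections of a dark blue kidney while its vessels stay coloured. Warm and cooled groups could both score near zero, and I would dismiss cooling as useless.

So the plan needs changing, because leaked albumin has to be mapped by immunostaining. I'll start with anti-albumin at 1:1000 overnight at 4 °C, with endogenous peroxidase quenched and a no-primary control on injured tissue. I'll count tubules with brown lumens or diffusely brown cytoplasm, excluding vessels and small droplets. The dye stays in for photographing gross leak and showing where blood returned.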